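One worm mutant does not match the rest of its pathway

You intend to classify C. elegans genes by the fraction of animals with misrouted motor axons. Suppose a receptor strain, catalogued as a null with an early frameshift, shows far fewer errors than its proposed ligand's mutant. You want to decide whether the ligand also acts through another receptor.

Put the receptor allele over a deficiency covering the gene, and score those animals beside homozygotes and wild type. More routing errors over the deficiency suggest that the allele retains activity. An unchanged rate leaves that possibility open.

Also blot worms collected when the axons are growing, using a C-terminal antibody and looking below the full-length band. Run wild type and, if you have one, a confirmed protein null to identify nonspecific bands. Neither total mRNA nor blank staining can replace this step.

Going straight to a second receptor assumes that a frameshift removes everything. In Drosophila, drpr^CR1 stains negative but retains short Draper isoforms, and the accepted null drpr^Δ5 gives similarly sized bands in adult heads. An effect of those leftovers on phenotype hasn't been established, and the worm allele must be judged on its own results.

If errors increase, start by deleting the coding region or an exon that all isoforms share. Confirm protein loss, rescore, and seek another receptor if the mismatch persists.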